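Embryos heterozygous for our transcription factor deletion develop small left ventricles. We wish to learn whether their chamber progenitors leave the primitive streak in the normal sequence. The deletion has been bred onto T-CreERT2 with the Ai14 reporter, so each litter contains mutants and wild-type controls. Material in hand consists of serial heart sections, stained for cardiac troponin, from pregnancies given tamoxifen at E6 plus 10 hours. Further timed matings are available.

The primary outcome will be the sequence in which chambers cease to be labelled as tamoxifen is given later. Coverage in the existing sections will not be used to rank them. Ventricular progenitors normally exit while T, and hence CreERT2, is weak. Atrial and outflow progenitors follow within hours, with more Cre and with drug still present. Even normal hearts should therefore show around three times the coverage in those later structures. Advancing the dose to a day before T onset would yield little label and cannot be assumed to spare them.

1. Driver levels. Both genotypes will be collected at mid-to-late streak and at no-bud to early-bud stages, equally long after dosing. They will share one staining run for the oestrogen receptor domain and one set of imaging parameters. Nuclear intensity will be compared by stage and genotype.

2. Duration of labelling. Nuclear Cre and PCR of the recombined allele will define the start, expected within a few hours. A dose preceding T expression will set a lower bound on persistence, expected to be a day or more.

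3. Staging. E0 will be a two-hour mating. Parallel litters will be staged morphologically, so that general delay in mutants is not mistaken for altered exit.

4. Dose series. Separate dams will receive 0.08 mg/g by gavage at E6 plus 8 hours, E6 plus 21 hours, E7 plus 7 hours or E7 plus 11 hours. At E12.5, coverage will be calculated as tdTomato-positive myocardial area divided by total myocardial area for each chamber and the outflow tract. Comparisons will be made within hearts before genotypes are compared. In controls, ventricles should be largely unlabelled by the third time, with atria and outflow tract fading at the fourth.

5. Direct marking. Foxa2-CreERT2, induced at E6 plus 21 hours, will label ventricular progenitors, and atrial exclusion will be verified at E12.5. We will allow for roughly one-tenth coverage, some negative hearts, and label in outflow tract, endoderm and axial mesoderm.

Reduced coverage in mutants will not by itself be reported as fewer progenitors, since it could reflect less recombination. The suggested times rest on limited evidence at one dose, and the role of Cre level is inferred from correlation, so our wild-type series will serve as the reference.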